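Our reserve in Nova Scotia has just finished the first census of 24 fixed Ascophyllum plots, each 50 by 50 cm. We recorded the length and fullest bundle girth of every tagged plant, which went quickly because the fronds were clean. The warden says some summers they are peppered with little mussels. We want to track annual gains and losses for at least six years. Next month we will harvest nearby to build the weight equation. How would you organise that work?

Before harvesting, change where you put the tape. The warden's remark matters more than any choice of regression.

Your present girth will give an excellent equation for clean plants. In a mussel summer, though, shells will be sewn into the bundles by byssus threads. Since the usual equation squares girth, a true 20 cm that reads as 22 cm adds 21% to the weight. Picking the bundles apart is no solution, as it breaks the very shoots you are tracking.

I would proceed in this order:

1. Revisit the plots this season so that your baseline matches later years. Treat shoots sharing a holdfast as one plant, and measure from there to the longest tip (L).
2. Where L exceeds 10 cm, wrap the tape around all the shoots 2–3 cm above the holdfast (c). Train everyone to use one height and tension, since errors here also carry into weight. At each visit, note mussels and leave them attached.
3. Between 2 and 10 cm, record length only. Below that, just count.
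4. Apply the same procedure to some 200 plants outside the plots before cutting, cleaning and weighing them (B).
5. Estimate ln(B) = a + b ln(L × c), and see whether L × c² or length alone does better. Fit the short plants on ln(L) separately, and test slopes before merging shores.
6. Calculate each weight as exp(fitted value + half the residual variance). Divide each plot's sum by 0.25 m².
7. Have a second observer repeat some plants, and compare your estimates with quadrats harvested nearby.

Expect perhaps twice the log-scale scatter, and report plot totals in preference to small individual gains. Support for the switch is practical experience, with no measured rates of inflation or breakage. In the next mussel summer, assess both by taping, untangling and retaping expendable plants.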